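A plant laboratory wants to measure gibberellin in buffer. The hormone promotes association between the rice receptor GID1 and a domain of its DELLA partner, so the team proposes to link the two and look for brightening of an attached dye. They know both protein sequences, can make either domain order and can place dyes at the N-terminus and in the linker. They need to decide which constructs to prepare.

**What should they start with?**

They should place one ATTO520 at the N-terminus, add a short flexible spacer, put the more tryptophan-rich domain first and leave the linker unlabelled. They should also make the reverse order with the same single dye.

**Why not use two dyes and whichever order is convenient?**

Two dyes can help antibody sensors, but in purified FRB and FKBP12 rapamycin sensors in buffer, a second dye in the linker lowers the fold response. A single N-terminal dye there responds more when the more tryptophan-rich FRB leads. Even that layout, with ATTO520, brightens only about 1.5-fold.

**Is the starting design sure to be best for gibberellin?**

No. The preferences are dependable for the rapamycin pair, but it isn't established that they transfer or that tryptophan count predicts the better order. For the rice proteins they are a starting point worth trying. The team should test both orders side by side at equal sensor concentration, divide fluorescence with saturating gibberellin by fluorescence with solvent alone, and keep whichever gives the larger ratio.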